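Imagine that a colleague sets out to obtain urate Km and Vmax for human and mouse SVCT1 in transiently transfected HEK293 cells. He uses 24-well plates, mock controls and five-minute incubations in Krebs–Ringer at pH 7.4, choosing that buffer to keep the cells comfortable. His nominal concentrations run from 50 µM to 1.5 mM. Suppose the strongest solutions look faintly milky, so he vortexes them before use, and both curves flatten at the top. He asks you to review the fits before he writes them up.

These fits should not be used. Milky solutions suggest undissolved urate, so the cells may never have seen the concentrations on his axis. A ceiling on dissolved substrate can look like transporter saturation, and vortexing does not remove it.

His wish to protect the cells has excluded a useful option. Millimolar urate dissolves at pH 10, and both of his transporters, in HEK293 cells, can take up tracer urate about as quickly there as at pH 7.4 in a five-minute assay. This tolerance is unexplained. Urate does form more dianion in alkali, but ionisation in the medium cannot by itself predict uptake.

He should first devote a plate or two to comparing 10 µM labelled urate at the two pH values. Sodium must be matched, exposure kept to five minutes, and mock uptake subtracted separately for each buffer. He should also verify that the pH stays put and the monolayers remain intact.

With similar rates and intact cells, he can remake every concentration, up to 1.5 mM, in Krebs–Ringer containing 20 mM CAPS at pH 10. After checking that the solutions are clear and uptake is linear with time, he should fit mock-subtracted rates to v = Vmax × S/(Km + S), with S the urate concentration. The human transporter will reach only around half its maximum rate, so its constants will be approximate.

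The write-up must attach pH 10 to every constant. Agreement at tracer level establishes a similar Vmax/Km and leaves open whether Km itself has moved. Any claim about affinity in the body calls for another pH comparison, at about 500 µM fully dissolved urate. If those rates differ, the kinetics have shifted and he should drop that claim.

The recommendation is to repeat the curves at pH 10 if the tracer and integrity checks pass. Failing that, he should report clearance, v/S, at pH 7.4 using only fully dissolved concentrations.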